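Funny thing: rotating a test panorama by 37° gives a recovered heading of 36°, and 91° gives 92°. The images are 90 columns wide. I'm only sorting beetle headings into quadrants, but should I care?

No, your compass is working as it should. With 90 columns, each one spans 4°, so the recovered heading can only be a multiple of 4°. The nearest to 37° is 36° and the nearest to 91° is 92°, exactly what you got.

The rounding error is at most 2°, which only matters for a beetle that close to a quadrant boundary. Some recovered headings can land exactly on a boundary, such as 0° or 180°, so use a consistent rule for assigning those and carry on sorting.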